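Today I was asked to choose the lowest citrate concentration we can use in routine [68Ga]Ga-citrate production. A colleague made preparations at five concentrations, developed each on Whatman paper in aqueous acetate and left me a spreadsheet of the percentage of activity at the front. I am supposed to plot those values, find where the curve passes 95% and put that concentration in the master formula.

My choice depends on those percentages really being product. In this system, free gallium can give a second peak near Rf 0.95, beneath the citrate, besides the one near 0.2. Supposing half migrated, my apparent 95% crossing would really be 90%, and I would specify too little citrate. The migrating fraction is unknown, so I need fresh preparations and new measurements.

I will use iTLC-SG with 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water, running small spots about 10 cm. Since the evidence is mixed, I will first try eluate and product separately on both materials. On iTLC-SG, I need eluate solely near 0.1 and product near 0.9.

Then I can plot 100 × counts beyond Rf 0.5 / total counts, after background and decay correction. Each preparation also gets an iTLC-SG strip in acid-citrate-dextrose solution A, whose origin fraction shows how much of the impurity is colloid, with no further subtraction. I will recommend the lowest concentration that reliably exceeds 95% on the new curve.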